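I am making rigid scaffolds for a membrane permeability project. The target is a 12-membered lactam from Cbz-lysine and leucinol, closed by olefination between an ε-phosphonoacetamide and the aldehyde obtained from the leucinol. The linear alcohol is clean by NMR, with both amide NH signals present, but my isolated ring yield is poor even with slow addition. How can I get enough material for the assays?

Yields in this closure depend strongly on which amide nitrogen carries a substituent. Precursors with two NH amides often close modestly, while a temporary 2,4-dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen can bring the yield to around four fifths.

The lysine–leucinol amide looks like the natural place to fold the chain, but Dmb there can stop cyclization entirely. That nitrogen sits on the aldehyde's α-carbon and probably blocks attack when it carries something bulky. Direct evidence is thin, so try both placements on a small scale if you want confirmation.

Go back to Nα-Cbz-lysine and treat it with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight. Only then attach the phosphonoacetyl group. Couple leucinol and oxidize with Dess–Martin periodinane. Add the aldehyde over two hours to Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, ending near 5 mM, and stir overnight. Four hours in 9:1 TFA/thioanisole at 50 °C removes both Dmb and Cbz.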